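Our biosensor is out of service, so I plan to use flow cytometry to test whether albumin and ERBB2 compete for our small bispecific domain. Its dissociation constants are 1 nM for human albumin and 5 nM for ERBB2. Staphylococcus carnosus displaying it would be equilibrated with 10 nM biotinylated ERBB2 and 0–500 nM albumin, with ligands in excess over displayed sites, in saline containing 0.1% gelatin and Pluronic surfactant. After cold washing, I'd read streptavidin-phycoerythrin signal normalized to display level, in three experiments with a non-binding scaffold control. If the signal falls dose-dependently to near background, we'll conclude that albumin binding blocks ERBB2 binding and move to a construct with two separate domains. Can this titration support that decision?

The first step is to calculate what competition predicts. With ligands in excess, free concentrations approximate those added. Without albumin, 10 nM ERBB2 and a dissociation constant of 5 nM give an occupancy of 2/(1 + 2), or 67%. If binding is mutually exclusive, occupancy becomes 2/(3 + A), where A is the albumin concentration divided by its 1 nM dissociation constant. The signal should halve near 3 nM albumin, and occupancy should reach about 0.4% at 500 nM. Independent binding predicts a flat curve, so the range separates the two cases well.

The next step is to consider how ERBB2 signal could disappear without competition. In solution, ERBB2 could be lost to tube walls, but gelatin and Pluronic limit adsorption, and extra albumin would tend to reduce it further. Sequestration by albumin would require an unexpected, tight interaction between the two ligands, since weak association at 500 nM could not remove nearly all the ERBB2. Nonspecific sticking to the bacteria is measured by the non-binding scaffold.

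During washing, some bound ERBB2 may dissociate. Cold slows this, and the same fractional loss applies across the titration unless albumin destabilizes the complex, which would itself be interference. Free albumin and any biotin it carries are washed away before they could occupy the streptavidin.

At the readout, normalization accounts for differences in display. Even if albumin masked the display label, that would shrink the denominator and raise the ratio, so it could not produce a fall to background. Albumin is also unlikely to hide nearly all the biotin on a large, still-bound ERBB2 molecule.

Finally, the titration cannot distinguish overlapping sites from steric or conformational exclusion. The decision does not need that distinction, because each means that the single domain cannot effectively hold both ligands. Plasma albumin is also about a thousand times more concentrated than the highest dose, so blocking seen here should be stronger there.

A reproducible, dose-dependent fall to near background would therefore support both the conclusion that albumin blocks ERBB2 binding and the move to two separate domains. The titration can go ahead as planned.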